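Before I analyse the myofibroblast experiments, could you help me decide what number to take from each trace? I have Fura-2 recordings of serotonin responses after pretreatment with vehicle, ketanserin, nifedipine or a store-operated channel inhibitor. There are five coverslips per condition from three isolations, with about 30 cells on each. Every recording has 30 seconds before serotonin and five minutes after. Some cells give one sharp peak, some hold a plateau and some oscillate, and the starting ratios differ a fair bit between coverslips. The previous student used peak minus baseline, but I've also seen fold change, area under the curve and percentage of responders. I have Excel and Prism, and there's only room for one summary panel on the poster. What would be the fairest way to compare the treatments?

I'd use area under the curve above baseline for the full five minutes. It accommodates peaks, plateaus and oscillations, whereas peak height mostly reflects store release and could miss an effect of nifedipine or the store-operated inhibitor on sustained entry.

In Excel, use background-corrected ratios and subtract each cell's mean over the first 30 seconds from its mean after serotonin. With evenly spaced frames, this is effectively the area divided by time, and you can label it "mean change in Fura-2 ratio". Keep nonresponders in. Avoid fold change, which makes identical rises look different when baselines vary.

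Plot the starting ratios by treatment too, since your baselines were taken after pretreatment. Nifedipine itself can raise calcium in some fibroblasts, shrinking the calculated response and mimicking block. If that group starts consistently above vehicle, say so and don't attribute a smaller response to L-type channels. Subtraction won't fix it. Recording nifedipine alone from a drug-free baseline would check this and reveal any earlier transient.

Average the cells within each coverslip, then the coverslips within each isolation. Plot coverslips as small dots coloured by isolation, with the three isolation means on top. In Prism, run a repeated measures one-way ANOVA on those means, matched by isolation, with Dunnett's comparisons against vehicle. With an n of three, emphasise effect sizes and consistency.

Peak minus baseline is better if your question is specifically about initial release, and the mean over the last three minutes if it's about entry. Percentage of responders suits all-or-none effects, as ketanserin's may be, and can go in the caption. A small inset of representative traces would show the shapes that the average hides.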